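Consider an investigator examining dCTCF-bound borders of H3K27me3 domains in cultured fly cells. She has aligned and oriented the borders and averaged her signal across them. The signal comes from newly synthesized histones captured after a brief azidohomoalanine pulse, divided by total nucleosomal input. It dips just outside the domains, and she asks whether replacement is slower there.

On average, it is. Such borders mislead when H3.3 abundance stands in for turnover, because the variant can peak where replacement is locally low, even though the two agree at GAGA factor sites. This investigator has measured the incorporation of new histones directly, so no such substitution has been made. Her nucleosomal input also accounts for occupancy. She should compare the dip with its flanks in the ordinary way and report lower average turnover at this class of border in her cells.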